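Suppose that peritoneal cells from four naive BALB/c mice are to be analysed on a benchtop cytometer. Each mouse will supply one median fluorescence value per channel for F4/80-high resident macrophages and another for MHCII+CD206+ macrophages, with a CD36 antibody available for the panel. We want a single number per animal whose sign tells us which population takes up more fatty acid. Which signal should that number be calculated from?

Cold CD36 fluorescence comes from exposed receptor. It ranks uptake only if more receptor means more uptake, which fails here: MHCII+CD206+ cells have less surface CD36 than residents yet accumulate more BODIPY C16.

After 20 minutes with that fatty acid at 37 °C and cold washing, a subset's fluorescence F is its background B plus retained dye U. A dye-free aliquot supplies B for each subset, so U = F − B. For each mouse, calculate D = U(MHCII+CD206+) − U(resident). Expect D to be positive, and rank the populations by its sign.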